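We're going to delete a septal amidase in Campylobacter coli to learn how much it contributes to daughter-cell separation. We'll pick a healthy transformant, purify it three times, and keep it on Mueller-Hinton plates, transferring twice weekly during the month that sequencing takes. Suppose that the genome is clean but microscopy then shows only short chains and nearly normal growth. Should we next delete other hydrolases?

Your first look would come roughly a dozen passages after the gene was lost. By then, a phenotype reflects both the injury and any adjustment the cells have made, and sequencing need not reveal that adjustment.

In C. jejuni, five passages can turn a very sick, extensively chained amidase mutant into a better-growing one with short chains, with no suppressor detected. The mechanism is unknown, and I can only suspect the same in your species. If it applies, you could spend months seeking a redundant partner for an enzyme whose loss is severe on its own.

I would next remake the single deletion. Keep several independent transformants, especially tiny or sticky ones, freeze them at once, and record their growth on plates, since they may fail in broth. Examine gently handled cells by light microscopy, including clumps. Then passage these isolates and the parent as often as your original line, and compare early and late stocks side by side. Adaptation should show as better growth and loss of the longest chains. If you see that, report both states and judge the enzyme's contribution from the earliest.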